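Someone steering an unfamiliar cursor may overshoot again and again before getting its measure. Those first large errors dominate an estimate of trial-to-trial correction, making it too low for the practised movements that follow. Analysts therefore isolate the steady stretch. More generally, a component with its own behaviour must be examined apart from its neighbours.

**Worked case**

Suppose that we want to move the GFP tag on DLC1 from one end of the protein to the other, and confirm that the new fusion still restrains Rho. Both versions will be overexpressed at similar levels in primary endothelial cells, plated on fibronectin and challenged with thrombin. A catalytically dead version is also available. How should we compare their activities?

We must decide how much of the sample to include when the effect may occupy only part of it. Including parts that don't respond pulls the difference between treatments towards zero. Here the division is spatial, with the basal membrane in place of the steady stretch. In a whole-cell assay, working and broken fusions could look identical, and a broken one might be approved.

Because endothelial DLC1 can suppress the basal Rho response to thrombin without diminishing total RhoA-GTP, compare the fusions by total internal reflection fluorescence (TIRF). Coexpress dT-2xrGBD, a relocation reporter of endogenous active Rho. Acquire frames 10 seconds apart, over 3 minutes of baseline and 12 of stimulation, and express footprint intensity relative to baseline. Across at least three experiments, accept the new fusion if it prevents the rise at 2 minutes as the original does, while GFP-only and dead-mutant cells respond.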